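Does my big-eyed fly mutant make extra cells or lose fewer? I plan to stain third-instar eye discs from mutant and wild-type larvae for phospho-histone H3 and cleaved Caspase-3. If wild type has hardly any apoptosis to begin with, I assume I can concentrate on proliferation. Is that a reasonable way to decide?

Blank wild-type discs wouldn't rule out reduced death. The Caspase-3 antibody can miss natural apoptosis even while labeling induced death brightly. That natural loss matters for your phenotype, because knocking down reaper, hid and grim in progenitors makes eyes larger, more variable and more asymmetric.

Anti-cleaved Dcp-1 can reveal a band just anterior to the furrow where Caspase-3 shows almost nothing. The comparison has only been made by eye, and some labs get hardly any Dcp-1 signal in normal discs, so check your wild type first.

Stain separate sibling discs for Dcp-1 (1:200) and Caspase-3 (1:500), since both antibodies are rabbit, and include an induced-death control. On confocal maximum projections, measure the Dcp-1-positive fraction of the region anterior to the furrow, holding settings and threshold constant. Confirm any band with optix-GAL4 driving reaper/hid/grim RNAi, which should nearly erase it relative to the driver alone.

If the band passes that test, compare it between mutant and wild type alongside your mitotic counts. If both markers are blank, try TUNEL before setting reduced death aside.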